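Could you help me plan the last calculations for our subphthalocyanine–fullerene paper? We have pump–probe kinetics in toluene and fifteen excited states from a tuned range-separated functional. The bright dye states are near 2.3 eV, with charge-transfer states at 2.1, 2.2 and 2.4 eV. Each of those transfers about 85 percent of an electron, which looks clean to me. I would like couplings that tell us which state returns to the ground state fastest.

Use multistate fragment charge difference, because that 85 percent cannot guarantee reliable pairwise couplings. Your states sit close enough to the dye excitations to mix, and a two-state treatment scales the resulting error by the whole recombination gap. One coupling might be inflated 30- to 100-fold while its neighbor is correct, so you could pick the wrong channel. For separation, expect changes within roughly threefold, upward or downward.

First, construct the donor-minus-acceptor charge matrix for all fifteen states plus the ground state. Diagonalize it, collecting eigenvalues near zero into a neutral block and those near ±2 into charge-transfer blocks. Apply the same transformation to the Hamiltonian, rediagonalize within blocks, and take the interblock elements. Repeat with more states until the recombination values converge.

Then calculate Marcus–Levich–Jortner rates using relaxed, state-specifically solvated energies, and model them alongside internal conversion.

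The evidence across laboratories is uneven, so run the pairwise version as well to see whether it matters here, and compare both predictions with your pump–probe kinetics.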